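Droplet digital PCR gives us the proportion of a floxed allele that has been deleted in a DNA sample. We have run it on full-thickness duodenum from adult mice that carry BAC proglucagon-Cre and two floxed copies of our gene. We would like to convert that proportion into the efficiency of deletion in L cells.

Deleted copies add across compartments, so the measured proportion is D = wE + (1 − w)S, where w is the epithelial share of DNA, and E and S are the epithelial and remaining tissue's deleted proportions. Your conversion requires S = 0. However, this driver also marks hormone-negative villus mesenchyme postnatally, where deletion can apparently cause phenotypes.

Therefore, assay separated epithelium and stroma, using sorted L cells for efficiency. In adult reporter mice, stain GLP-1, vimentin and α-smooth muscle actin, and score the lamina propria separately to identify the cells contributing to S.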